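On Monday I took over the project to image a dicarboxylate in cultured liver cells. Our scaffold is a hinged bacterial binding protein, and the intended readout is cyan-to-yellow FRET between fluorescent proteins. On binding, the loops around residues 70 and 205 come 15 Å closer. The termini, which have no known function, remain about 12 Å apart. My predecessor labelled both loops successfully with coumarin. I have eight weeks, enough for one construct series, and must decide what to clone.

I will spend the eight weeks on terminal fusions. The 15 Å movement helps only if the protein still folds and closes with two large barrels inserted, and coumarin is far too small to test that. Fluorophores on adjacent ends can give a good response at nearly constant separation, most likely because their relative angle changes. Few direct comparisons support this choice, so my own screen must decide whether it suits this scaffold.

I will flank the intact protein with linkers and swappable cassettes. Native cyan plus four circular permutants, crossed with the equivalent yellow set, makes 25 constructs. I will build them all, because I cannot predict the productive angles.

Each gets a full emission scan with and without ligand. I want one peak repeatedly rising while the other falls, and I will discard mere brightening. For the best pairs, I will test all nine combinations of three-, five- and seven-residue linkers. Donor lifetime, competitor titrations and calibration in liver cells come next. If nothing responds, I will turn to exposed loops away from the pocket.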